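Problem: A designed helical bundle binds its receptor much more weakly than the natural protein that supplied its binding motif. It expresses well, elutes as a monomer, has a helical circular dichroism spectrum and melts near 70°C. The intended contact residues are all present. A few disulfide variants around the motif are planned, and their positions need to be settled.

Spread the disulfides across the bundle, including a scaffold-only pair joining the far ends of the two helices that carry the motif. Also try one near the graft junctions and one from the motif to another helix. Heat-resistant bundles can still have splayed helices, and because helices are stiff, a distant tie may reposition the motif. It can improve affinity more than tenfold and beat nearby crosslinks. Evidence is limited and distant sites may not win, so measure every variant beside the parent, exclude disulfide-linked dimers, and choose by KD and off-rate.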